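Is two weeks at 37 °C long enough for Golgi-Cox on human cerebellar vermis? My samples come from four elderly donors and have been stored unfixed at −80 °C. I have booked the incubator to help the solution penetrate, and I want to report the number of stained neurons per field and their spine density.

You would probably report sparse, nearly spineless neurons and blame age for damage done in your incubator. Thawed, unfixed brain digests itself rapidly when warm, and even room temperature can leave only about a quarter of the neurons you would see with cold staining.

Put barely thawed 3 mm slabs straight into chilled Golgi-Cox solution. Hold the sealed jar in ice water, in the dark, for 30 days, replacing the solution with cold stock on days 1, 8, 15, 22 and 28. Expect somewhat shorter visible dendrites, but many more neurons and spines.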